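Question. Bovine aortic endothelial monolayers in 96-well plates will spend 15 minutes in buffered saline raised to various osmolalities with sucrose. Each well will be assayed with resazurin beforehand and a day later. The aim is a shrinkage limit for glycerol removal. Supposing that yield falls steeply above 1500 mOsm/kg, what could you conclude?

Model answer. Uneven seeding is the obvious concern, but each well has its own starting reading.

More troubling is that a physical quantity is being varied by just one means. Whatever else that means does rises along with the quantity, and gets blamed on it. Here sucrose supplies the shrinkage, so any additional harm from the sugar solution would make the cells seem less tolerant of water loss than they are, and the removal protocol needlessly slow.

We could conclude only that these cells tolerate sucrose to about 1500 mOsm/kg. Although salt is often assumed to be harsher, sucrose can damage adherent endothelium more than NaCl at equal nominal osmolality, for reasons that are unsettled. Results differ between laboratories, so check by running both solutes side by side in the same buffer, from 500 to 4000 mOsm/kg in steps of 500. Overlapping curves would support shrinkage as the cause. If they separate, recheck the osmolalities, look for detachment, and set the limit below the point where the worse curve drops.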